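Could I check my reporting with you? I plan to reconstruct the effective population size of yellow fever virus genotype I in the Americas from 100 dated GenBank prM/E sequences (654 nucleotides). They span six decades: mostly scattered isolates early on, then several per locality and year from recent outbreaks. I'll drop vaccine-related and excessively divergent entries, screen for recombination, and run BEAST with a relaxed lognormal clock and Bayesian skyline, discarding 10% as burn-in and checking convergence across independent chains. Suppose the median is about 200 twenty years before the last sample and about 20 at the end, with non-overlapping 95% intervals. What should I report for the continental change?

Let's follow one viral lineage. It replicates in a monkey, waits in a mosquito, and moves on, mostly within one patch of forest. Eventually it reaches a patient and is sequenced alongside close cousins from the same outbreak. It has had little chance of sharing a recent ancestor with viruses elsewhere on the continent, yet our skyline treats all contemporaneous lineages as equally likely to do so.

Now we trace backwards. Those cousins coalesce within months, which the model reads as a small population. Our scattered early isolates join through long branches, which it reads as a large one. The change in sampling therefore draws a recent decline even if continental circulation is steady or rising.

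Could that produce tenfold? It easily could, because local ancestry spans months while regional lineages separate over decades. Converged chains and non-overlapping intervals cannot help, since both are conditional on that same model.

We should report that the skyline falls from about 200 to 20, probably through clustered sampling and population structure, and that the continental change is unresolved. Let's rerun with one sequence per outbreak or locality and year, balanced across regions, and ideally with a structured coalescent. We should expect the drop to shrink or disappear.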